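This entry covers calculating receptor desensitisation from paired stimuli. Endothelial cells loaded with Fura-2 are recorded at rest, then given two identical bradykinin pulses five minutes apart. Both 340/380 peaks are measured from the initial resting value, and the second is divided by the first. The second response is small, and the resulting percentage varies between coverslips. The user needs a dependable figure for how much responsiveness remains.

**Possible cause:** The 340 and 380 nm signals may be losing intensity at different rates, shifting their ratio over time. A small, late peak is particularly vulnerable. Downward movement exaggerates desensitisation, whereas upward movement conceals it.

**Diagnosis:** For each coverslip, model the field-averaged ratio preceding the first pulse as D(t) = a·exp(−bt), accepting either sign for b. Project it through the whole run. If the predicted change is trivial relative to the second response, look for another cause.

**Remedy:** Otherwise, multiply each cell's trace by D(0)/D(t), subtract its corrected prestimulus mean, and remeasure both peaks before dividing them. Never include the interval between pulses or the end of the run when fitting D. Calcium frequently has not settled in either, so genuine signal would be lost.

**Verification:** Cells that answered neither pulse should show no remaining slope. Move b across its uncertainty range and report how much the percentage changes. If the opening baseline is very brief or contains spontaneous spikes, repeat the recording with a longer, quiet one.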